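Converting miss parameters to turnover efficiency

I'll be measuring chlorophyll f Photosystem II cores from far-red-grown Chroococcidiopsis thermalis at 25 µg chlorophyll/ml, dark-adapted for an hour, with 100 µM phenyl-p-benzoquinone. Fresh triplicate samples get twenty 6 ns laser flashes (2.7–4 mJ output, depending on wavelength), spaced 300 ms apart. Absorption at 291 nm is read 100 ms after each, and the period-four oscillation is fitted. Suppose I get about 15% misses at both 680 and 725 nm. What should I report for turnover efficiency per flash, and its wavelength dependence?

Let's start with what the fit measures. The miss parameter is the average probability that an active centre fails to advance one S state on a flash. Its complement is our turnover efficiency, provided that the misses aren't simply due to too little light.

So we check saturation. A 3 mJ pulse carries about 10¹⁶ photons. At roughly 35 chlorophylls per centre, we have about 5 × 10¹⁴ centres per millilitre, giving around twenty incident photons per centre even for a full millilitre. Absorption is weaker at 725 nm, where only a few pigments contribute, but a rough cross-section of 5 × 10⁻¹⁶ cm² still gives about five excitations per centre over a 1 cm² beam. That leaves under 1% unexcited, whereas explaining all our misses would require an average below two excitations. Delivery losses and shading could narrow the margin, but undersaturation would hardly give the same 15% at wavelengths absorbed so differently. Confirming that a modestly attenuated flash gives the same fit would document this.

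Next we check the timing. Water oxidation and acceptor reoxidation should be largely complete within 100 ms, while S2 and S3 generally last seconds or longer. With added quinone, 300 ms spacing should allow centres to reopen with little decay. A 6 ns pulse is also too short for appreciable double turnover. Any remaining recombination or incomplete reopening is properly part of the miss parameter under these conditions.

We should report a turnover efficiency of about 85% per flash at both 680 and 725 nm, with no detectable wavelength dependence within the fit uncertainty. This is an average over the S states of active centres, and it shows that far-red flashes advance the cycle as effectively as red ones here. It is not a quantum yield per absorbed photon, which would require measurements with subsaturating light.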